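**Estimates that inherit an assumption**

A weak genetic correlation between DNA-based predictions and cattle performance is easily read as proof of poor predictions. But the analysis may have fixed the predictions' non-heritable variance at zero. They can carry such noise, probably from pedigree and genotype errors, and forcing it into the genetic term should shrink the correlation.

Similarly, a fly whose eye pigment doubles with a second transgene copy seems to show no silencing between copies. At some sites, however, the unsilenced reporter gives much more than double, and nobody knows why. The assumed baseline conceals a real effect.

Both conclusions rest on a quantity that was stipulated when it needed measuring.

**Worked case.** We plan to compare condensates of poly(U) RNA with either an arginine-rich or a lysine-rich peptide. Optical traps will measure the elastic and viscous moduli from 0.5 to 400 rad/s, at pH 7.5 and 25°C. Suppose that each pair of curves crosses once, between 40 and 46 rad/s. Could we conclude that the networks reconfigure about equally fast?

This inference also stipulates something, the number of relaxation processes, and the estimated time must absorb any mistake. Equating the inverse crossover frequency with reconfiguration sets fast conformational motion to zero, like the cattle noise. As in the flies, a real difference may vanish.

The size of the error comes from the two-mode equations. When the fast mode has more than about a quarter of the slow mode's viscosity, the crossover time sits nearer the fast time. With equal viscosities and a fast time of 20 ms, network times of 200 and 400 ms give crossover times of about 24 and 22 ms. The slower network even looks slightly quicker.

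Similar crossings therefore cannot establish similar networks. For each condensate, fit both moduli at once to two Maxwell components, using nonnegative parameters and several starting guesses. Retain one mode if it suffices. Bootstrap over replicates, and measure lower frequencies if the slower time is poorly constrained. Compare the peptides by that slower time, giving the fast time and viscosity ratio alongside it.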